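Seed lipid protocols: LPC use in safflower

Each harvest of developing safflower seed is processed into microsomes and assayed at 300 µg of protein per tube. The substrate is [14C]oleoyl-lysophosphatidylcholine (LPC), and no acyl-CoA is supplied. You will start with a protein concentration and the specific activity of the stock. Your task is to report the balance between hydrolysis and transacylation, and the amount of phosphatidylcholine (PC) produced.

1. Determine endogenous LPC per tube, E, by TLC followed by methyl ester gas chromatography with an internal standard. This sets the dose. Expect around 14 nmol/mg, or roughly 4 nmol per tube.

2. Keep added LPC, A, at or slightly under E. This choice matters most, because heavy dosing can replace PC with fatty acid as the dominant product.

3. Run a 15-minute time course at 30 °C, alongside half, double and fivefold doses. The shift is poorly characterised, so check your own preparation.

4. Develop plates halfway in chloroform/methanol/acetic acid/water (90:15:10:3), dry them, and develop fully in heptane/diethyl ether/acetic acid (70:30:1). This resolves diacylglycerol, a probable product of new PC.

5. Report T/(T + H), taking T as PC plus diacylglycerol dpm and H as fatty acid dpm. Omitting diacylglycerol can lose about a third of T.

6. Estimate nmol PC as T/(2S), with S equal to stock specific activity times A/(A + E), because native LPC dilutes the label about twofold. This assumes even mixing and describes isolated membranes only.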